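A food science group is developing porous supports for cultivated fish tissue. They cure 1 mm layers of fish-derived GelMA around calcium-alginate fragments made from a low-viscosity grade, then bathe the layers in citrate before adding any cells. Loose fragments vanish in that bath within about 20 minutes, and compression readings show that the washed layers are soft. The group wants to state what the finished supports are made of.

Reporting pure GelMA would count dissolved alginate as departed alginate. The correct procedure follows from how each observation arises.

First, citrate captures calcium and unlinks the chains without cutting them. A loose fragment needs nothing more to vanish. Softness is equally uninformative, since partly leached gels are also soft.

Second, embedded chains must cross the GelMA. Escape time scales as L²/D, where L is half the layer thickness and D is their diffusion coefficient within it.

Third, D falls as chains lengthen, and the network probably hinders long ones especially. Low-viscosity alginate can be 170 kDa and linger for days.

Therefore, raise D by shortening the chains to roughly 16 kDa before making fragments. Stir 20 mg/mL alginate under a cover for three days at 80 °C, dialyze against water with a 3.5 kDa membrane, and freeze-dry. Give the cured layers 48 hours at 37 °C in 55 mM citrate in phosphate-buffered saline.

This argument supplies no size threshold, and laboratories disagree on clearance. Verify it in fish GelMA by imaging fluorescein-labeled alginate at mid-depth before and after washing, alongside undegraded material.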